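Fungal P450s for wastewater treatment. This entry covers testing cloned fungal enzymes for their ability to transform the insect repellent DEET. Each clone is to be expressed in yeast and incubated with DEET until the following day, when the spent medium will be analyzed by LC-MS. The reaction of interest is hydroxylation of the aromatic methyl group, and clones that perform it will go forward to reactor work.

The intended product is a primary benzylic alcohol, formed during a long incubation with live cells. In the comparable case of pinoxaden and grass CYP81s, the medium contains the carboxylic acid and no detectable alcohol. Fungal enzymes acting on DEET need not do the same, so cover both outcomes.

1. **Search for [M+H]+ 222.112 as well as 208.133.** These are the acid and the alcohol, respectively. If the P450 or its host carries the oxidation onward, the alcohol trace alone could hide a useful clone. Include the aldehyde at 206.118.

2. **Collect medium near 3 hours and again at 24.** Run empty-vector yeast in parallel to show which products require the cloned enzyme.

3. **Verify the acid with a standard or its fragments.** A matching mass alone does not identify it.

4. **Repeat blank tests with microsomes at the same DEET concentration.** Neither microsomes nor cultures catch every activity, even when a control substrate works.

5. **Select the clones.** Advance any that give verified, P450-dependent alcohol or acid in either assay.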